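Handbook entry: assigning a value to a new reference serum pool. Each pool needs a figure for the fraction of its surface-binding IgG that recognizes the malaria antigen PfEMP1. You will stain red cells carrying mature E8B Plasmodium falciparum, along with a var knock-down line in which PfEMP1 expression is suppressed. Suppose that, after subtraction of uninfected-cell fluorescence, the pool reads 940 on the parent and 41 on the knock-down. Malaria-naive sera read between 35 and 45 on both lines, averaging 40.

1. Compare the pool with the naive sera on the knock-down, because this decides whether one baseline is enough. In E8B and 3D7, sera from exposed Kenyans and Papua New Guineans leave about twice as much IgG on var knock-downs as on parasites lacking SBP1, a protein that delivers PfEMP1 to the surface. A knock-down signal above background therefore normally calls for a second baseline. Here, 41 lies within the naive range.

2. Keep the untreated knock-down as the only baseline. No immune binding remains for an SBP1 knockout to remove, whichever antigen accounts for the difference between such lines.

3. Subtract the naive mean from each reading, since that signal does not reflect malaria exposure. The parental value, P, becomes 900, and the knock-down value, K, becomes 1.

4. Calculate (P − K)/P, the fraction of binding lost when PfEMP1 is suppressed. Round the answer, because one fluorescence unit is smaller than the scatter among controls.

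5. Record that essentially all of the pool's detectable binding to E8B depends on PfEMP1, and release the pool for use.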